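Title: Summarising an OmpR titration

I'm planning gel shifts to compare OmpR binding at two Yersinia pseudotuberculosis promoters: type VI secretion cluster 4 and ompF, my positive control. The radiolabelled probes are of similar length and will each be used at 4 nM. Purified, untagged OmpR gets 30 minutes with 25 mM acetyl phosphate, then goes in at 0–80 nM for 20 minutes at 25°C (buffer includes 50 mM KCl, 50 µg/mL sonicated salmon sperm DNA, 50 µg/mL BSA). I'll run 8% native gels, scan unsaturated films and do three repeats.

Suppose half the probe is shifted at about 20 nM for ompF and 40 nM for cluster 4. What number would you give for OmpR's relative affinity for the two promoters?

I would report that OmpR has about twofold higher apparent affinity for ompF than for cluster 4, from half-shift concentrations of 20 and 40 nM.

The probes have similar lengths and meet the same phosphorylated protein in the same buffer, so the midpoints can be compared directly. Could the shifts simply reflect OmpR sticking to any DNA? That would require it to load onto the probe despite the salmon sperm DNA. Assuming a probe of roughly 300 bp, 4 nM is about 0.8 µg/mL, so the competitor is in roughly 60-fold excess by mass. An indiscriminate protein at 20–40 nM would end up almost entirely on the competitor and could not shift half the probe. These shifts therefore reflect preferential binding to the promoters.

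Call the values apparent because they refer to total added OmpR, of which only part is phosphorylated and free, and each promoter may bind several molecules. Fit each repeat separately, then give both midpoints and their ratio with the spread across the three repeats.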